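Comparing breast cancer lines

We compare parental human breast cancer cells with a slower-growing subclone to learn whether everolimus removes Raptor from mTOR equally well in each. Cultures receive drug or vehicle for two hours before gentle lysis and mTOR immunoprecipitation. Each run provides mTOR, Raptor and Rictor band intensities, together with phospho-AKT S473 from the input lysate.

1. Treat Rictor as an outcome, never as a reference band. Even this brief exposure can reduce its recovery alongside Raptor's.
2. Within each line, divide each partner by precipitated mTOR, then divide drug by vehicle. A Raptor-to-Rictor ratio would conceal a shared decline.
3. Keep runs in which Rictor drops but phospho-AKT holds, because signaling can persist while fewer complexes survive extraction.
4. Verify the pattern in each line with about four matched replicates and a reciprocal pull-down, since the expectation rests mainly on mouse fibroblasts.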